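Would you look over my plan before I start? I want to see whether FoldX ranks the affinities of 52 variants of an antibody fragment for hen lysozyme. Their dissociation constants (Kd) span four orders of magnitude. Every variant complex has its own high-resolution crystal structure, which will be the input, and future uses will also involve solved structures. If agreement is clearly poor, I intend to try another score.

Most people would simply score the structures and correlate the results with affinity, and that is right here. A poor correlation can mislead when software builds the variants: for the antibody VRC01, FoldX's correlation on Modeller models is about half that on Rosetta models. Your coordinates all come from crystallography, so there is no such builder to compare.

Run RepairPDB on each structure, calculate the interaction energy, and correlate it with ΔG = RT ln Kd, reporting the usual confidence interval. If the correlation is clearly too low for your purpose, move to another score.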